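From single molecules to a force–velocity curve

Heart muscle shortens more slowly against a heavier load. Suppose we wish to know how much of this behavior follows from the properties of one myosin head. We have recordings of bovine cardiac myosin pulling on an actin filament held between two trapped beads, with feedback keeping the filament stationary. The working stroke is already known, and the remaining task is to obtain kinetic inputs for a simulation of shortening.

Such records arise as feedback steers one trap, loading its "motor" bead to balance myosin's pull. Attachment also lowers the covariance of the beads, calculated over a window w of about 8–15 ms.

It is tempting to end an attachment whenever covariance recovers fully. Under feedback, however, momentary recoveries can occur with the head still bound. They shorten lifetimes and flatten the load dependence on which the simulation rests. Rejecting short events leaves the longer fragments uncorrected.

The first operation after detection is therefore repair. Two candidates become one when the interval between them is below 2w and motor-bead force fails to return to baseline, as judged from long unbound periods nearby. Then exclude events below 2w, reference each force to the baseline after its final detachment, and fit the load-dependent rate with that cutoff included.

The 2w gap limit is a convention, so vary it and rerun the simulation. Examine joined events too, since near-zero loads or sluggish feedback can conceal a true release.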